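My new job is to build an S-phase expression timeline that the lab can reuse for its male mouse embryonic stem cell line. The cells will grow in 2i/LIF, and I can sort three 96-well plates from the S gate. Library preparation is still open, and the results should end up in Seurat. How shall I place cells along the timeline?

I need a clock, and any off-the-shelf one was set in other cells. Genes that keep time there may not do so here, and a rule with a catch-all outcome will hide the failure.

Seurat's clock comes from human tumors, with G1 as its catch-all. My timeline would be hollowed out: most true S-phase cells of this type can be called G1, where zero-centered scores would predict only a quarter. I'd have a few early cells called S and a few late ones called G2/M. Species or cell type is probably to blame.

Since progression markers are largely local, I'll set the clock by replication itself. That means splitting DNA from RNA at lysis and adding G1 wells. I'll aim for four million DNA reads per cell, call replication in 40–80 kb bins, and keep cells at 10–90%. Genes whose expression follows that score will define the timeline, which I'll confirm in independent data before anyone reuses it.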